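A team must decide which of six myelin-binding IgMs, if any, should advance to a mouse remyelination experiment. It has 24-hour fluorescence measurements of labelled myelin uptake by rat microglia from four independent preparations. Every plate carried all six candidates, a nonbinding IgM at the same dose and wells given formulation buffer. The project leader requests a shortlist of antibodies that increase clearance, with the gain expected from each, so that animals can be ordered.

The shortlist depends on what each signal contains. After background subtraction, write the buffer signal as V = kB, where B is basal uptake and k is fluorescence per unit of ingested myelin. A candidate multiplies uptake by t, giving T = kBt. The nonbinding IgM has its own multiplier, c, giving C = kBc.

Division within a preparation cancels kB:

T/V = t, C/V = c, and T/C = t/c.

The customary ratio T/C therefore equals the gain only when c = 1. Yet control IgM can suppress uptake. If c were two thirds, an inactive candidate would score 1.5. A shared control preserves the ranking, but it could send six inactive antibodies forward and inflate every expected gain.

Calculate and report all three ratios, deriving confidence intervals from their logarithms across preparations. Shortlist a candidate only if its back-transformed T/V interval exceeds 1, establishing stimulation, and its T/C interval also exceeds 1, supporting specificity. Quote T/V as the gain in culture, which may differ in mice.

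Suppression is not established across control products, so estimate c from these plates.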